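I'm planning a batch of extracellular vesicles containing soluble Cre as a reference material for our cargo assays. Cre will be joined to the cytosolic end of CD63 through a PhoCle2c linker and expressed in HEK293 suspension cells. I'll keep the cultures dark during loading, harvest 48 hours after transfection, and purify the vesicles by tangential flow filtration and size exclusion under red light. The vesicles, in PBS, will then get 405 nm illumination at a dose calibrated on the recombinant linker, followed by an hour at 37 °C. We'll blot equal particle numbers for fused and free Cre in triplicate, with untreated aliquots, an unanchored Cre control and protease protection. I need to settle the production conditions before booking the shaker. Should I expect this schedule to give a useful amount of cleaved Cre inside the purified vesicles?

The linker can only be cut once its chromophore has matured, so the first issue is whether 48 hours leaves enough time. Maturation in this protein family should take somewhere from tens of minutes to hours in an aerated culture. Most of your fusion will be many hours old at harvest, and purification adds more time, with oxygen passing freely through the vesicle membrane. I would expect immature protein to be a minority. Darkness costs you nothing, since maturation needs no light.

The light dose should also transfer reasonably from the recombinant linker. Even at a trillion vesicles per millilitre with ten fusions each, the chromophore is below 20 nM, far too dilute to shade itself. A single membrane absorbs almost nothing at 405 nm, PBS has none of the photosensitizers found in medium, and scattering should be minor unless the sample is visibly cloudy. After cleavage the fragments still have to separate, but that takes minutes, so an hour at 37 °C is generous. Your denaturing blot will report the cut itself, with release being a reasonable inference.

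The amount is modest but workable. Ten billion particles averaging one Cre each contain about 0.6 ng of it. With several copies per particle and half of them cleaved, that lane would hold a nanogram or two of free Cre, within reach of a good antibody. Loading is the figure I am least sure of, but a batch of a few hundred millilitres should supply many such lanes. Free Cre, near 40 kDa, will also run well clear of the fusion at 90 kDa or more.

The cytosolic end of CD63 faces the vesicle lumen, so released Cre should stay inside. Premature cleavage in the cells would reduce loading, but dark culture removes the main cause. Your untreated aliquots will reveal any cleavage that occurred without illumination, the unanchored control covers passive packaging, and protease protection distinguishes enclosed Cre from material stuck outside or leaking from damaged vesicles.

So yes, I am fairly confident you will get a useful amount of cleaved Cre inside the vesicles, alongside some remaining fusion. Book the shaker and run the schedule as written.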